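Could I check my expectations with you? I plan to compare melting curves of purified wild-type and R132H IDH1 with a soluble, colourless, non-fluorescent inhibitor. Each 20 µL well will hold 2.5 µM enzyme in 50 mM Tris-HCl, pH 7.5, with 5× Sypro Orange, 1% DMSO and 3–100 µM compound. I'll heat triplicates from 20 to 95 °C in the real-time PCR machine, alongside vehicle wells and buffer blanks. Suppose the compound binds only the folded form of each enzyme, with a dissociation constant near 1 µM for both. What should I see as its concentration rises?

You should see the melting curves of both enzymes move to higher temperature as the compound concentration rises, with broadly similar shifts from their own vehicle controls.

Because the compound binds only folded protein, unfolding has to pay the extra cost of releasing it, and that takes more heat. The stabilisation grows with the logarithm of one plus the free ligand concentration divided by the dissociation constant. At 3 µM, your 2.5 µM enzyme takes up a good share of the compound, so I'd expect a small shift and perhaps a broader transition. From about 10 µM upwards, most sites are filled, but the melting temperature should keep climbing, since more free ligand still favours the folded state. For a typical unfolding enthalpy, a rough estimate is one or two degrees per doubling, reaching perhaps 5–10 °C at 100 µM.

I do ask myself whether Sypro Orange could mislead us, since it reports exposed hydrophobic surface and only indirectly reports unfolding. The compound would need to absorb or emit light, form aggregates that take up dye, or compete with dye on the unfolded protein. Yours is colourless, non-fluorescent and soluble, and it binds only the folded form, so those routes are unlikely. Any effect of the dye or the 1% DMSO on protein stability is shared by the vehicle wells, and should largely cancel when you subtract. I'd read the shifts as real stabilisation.

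Take each melting temperature from the peak of the first derivative, and plot its change against log concentration. The two enzymes may start at different temperatures, and their shifts needn't match exactly, because those also depend on unfolding enthalpy and on how affinity changes with heating. You should get two rising, roughly parallel lines, with no plateau required over this range.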